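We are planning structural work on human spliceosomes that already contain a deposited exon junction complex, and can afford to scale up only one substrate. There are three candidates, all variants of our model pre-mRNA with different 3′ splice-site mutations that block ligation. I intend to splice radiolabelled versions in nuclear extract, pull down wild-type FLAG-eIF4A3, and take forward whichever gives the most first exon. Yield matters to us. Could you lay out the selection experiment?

A quick ranking could favour a substrate with plenty of associated eIF4A3 but little deposited complex. In mild buffer, this bait recovers stalled RNA even when it has no deposition site. Attachment through spliceosomal proteins is the leading explanation, ahead of weak contact with the RNA itself. Adding 1% Empigen BB removes that signal, while the deposited core survives.

1. Make a version of each candidate with a 15-nucleotide first exon. Deposition occurs 20–24 nucleotides upstream of the junction, so these lack the site.
2. Splice for two hours in nuclear extract supplemented with extract from human cells expressing FLAG-eIF4A3. Do not add the bait afterwards on ice, as it must be present during splicing. Run tag-only reactions in parallel.
3. Prepare mild buffer containing 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate. Make a second batch that also contains 1% Empigen BB.
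4. Split each reaction between the buffers and save input from each portion. Empigen might dislodge some properly deposited complexes as well, so both measurements are useful when planning yield.
5. Immunoprecipitate without UV crosslinking, which makes little difference. For the Empigen samples, keep the detergent in the binding step and every wash. This matters more than anything else in the plan.
6. Extract the RNA and run each whole pulldown beside 12% of its own input. For the first exon, calculate recovery as (pulldown − tag-only background) ÷ input signal × 0.12. Raw bands are unsuitable because stalling mutations can also reduce first-step splicing.
7. Inspect the short-exon controls. Expect them to come down in mild buffer and fall to background in Empigen.

Among the candidates whose short control is blank in Empigen, scale up the one with the highest Empigen-resistant recovery that also makes enough intermediate for your preparation.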